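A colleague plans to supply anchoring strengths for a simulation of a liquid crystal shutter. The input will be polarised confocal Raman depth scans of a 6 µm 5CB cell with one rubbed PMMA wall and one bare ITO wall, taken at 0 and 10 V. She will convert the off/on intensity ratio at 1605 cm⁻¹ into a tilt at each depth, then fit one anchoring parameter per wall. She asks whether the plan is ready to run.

The conversion to tilt needs a different input. In such a cell, switching changes signal collection as well as orientation, and the much larger raw ratio at the PMMA is mostly an optical effect. The fit would absorb that effect into its anchoring parameters, and the shutter simulation would inherit an asymmetry that the data do not support.

She should extract the 625 cm⁻¹ intensity, N, alongside the 1605 cm⁻¹ intensity, S, from every spectrum, and work from R = (S_off/N_off)/(S_on/N_on). Most of the raw gap should disappear. Any response of N to tilt would bias the fitted angles, and this has not been ruled out. She should therefore compare its depth-integrated change with that of a polarisation-insensitive marker in the PMMA, and validate another reference if N changes proportionally much more.

Only resolved positions within the 5CB belong in the comparison, and agreement between them would not prove equal anchoring. She should fit a difference in switching between the walls only if the gap in R exceeds the noise.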